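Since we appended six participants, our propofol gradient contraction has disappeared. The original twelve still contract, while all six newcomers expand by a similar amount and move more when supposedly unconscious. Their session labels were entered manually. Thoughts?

I'd bet the awake and propofol labels are swapped for those six. An equal and opposite effect, plus more movement when supposedly unconscious, fits that neatly. Check scanner acquisition times against the infusion records, and check that your script codes conditions identically in both batches. Relabel only on that evidence, audit all eighteen, and rerun.

If the labels hold, check doses and responsiveness, since light propofol can make people restless and motion can distort gradients. Compare sessions after censoring to equal amounts of clean data. Then look for batch differences by running everyone through one pipeline and alignment template. If the reversal survives, keep all eighteen and report the batch interaction.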